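A jump of the Ty1 retrotransposon lets reporter yeast grow without histidine. The mark is inherited, yet I read that marked cells get scarcer as the culture regrows, probably because Ty1 activity slows them.

My other reading concerned plasmids encoding bacterial defences against phage. These can come out of a routine cloning strain carrying disabling mutations, possibly because intact ones hurt the host. Both accounts suggest that multiplication quietly replaces the interesting cells with more comfortable ones.

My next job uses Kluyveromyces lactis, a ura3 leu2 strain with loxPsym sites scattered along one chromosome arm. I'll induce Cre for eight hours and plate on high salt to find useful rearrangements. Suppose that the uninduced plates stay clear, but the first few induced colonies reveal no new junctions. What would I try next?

I too would be letting cells compete after handicapping some of them, and the spared ones should win. Recombination corresponds to Ty1 activity or the working defence system. Cells with silent or mutated Cre correspond to the unmarked yeast and broken plasmids. I could dismiss rearrangement as useless having barely sampled it.

For this species that's only a suspicion. But in baker's yeast selected on ethanol, most colonies can be unrearranged despite clear controls, and their dependence on induction is unexplained. A friendlier host, the cloning remedy, wouldn't remove a cost that comes from rearrangement itself.

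So I'll build a record of Cre activity: convergent URA3 and LEU2, lacking start codons, between opposed wild-type loxP sites behind one promoter and start codon. I'll choose the induction length from switching and viability, then plate on salt without leucine. PCR across loxPsym sites in random isolates, plus sequencing of some negatives, should tell me what fraction is really rearranged.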